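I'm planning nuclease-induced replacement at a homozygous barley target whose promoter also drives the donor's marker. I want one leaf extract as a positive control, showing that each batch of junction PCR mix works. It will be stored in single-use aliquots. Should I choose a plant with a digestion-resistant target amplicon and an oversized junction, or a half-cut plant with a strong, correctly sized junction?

Repeated thawing would be the usual concern, but your aliquots prevent it.

You would be trusting a band's size, and different molecules can share one. In assays of the protein LC3B, a soluble intermediate runs with the lipid-linked form and inflates the apparent product. Likewise, your donor can recombine and insert elsewhere, giving a perfect junction without replacement. That is one reason to favour resistant plants for breeding.

It misleads, however, only when you infer location or inheritance from the band. You are asking whether the mix amplifies, and a misplaced junction is still a real template. Take the half-cut plant, whose product has the length you want to detect, and run one aliquot with every batch.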